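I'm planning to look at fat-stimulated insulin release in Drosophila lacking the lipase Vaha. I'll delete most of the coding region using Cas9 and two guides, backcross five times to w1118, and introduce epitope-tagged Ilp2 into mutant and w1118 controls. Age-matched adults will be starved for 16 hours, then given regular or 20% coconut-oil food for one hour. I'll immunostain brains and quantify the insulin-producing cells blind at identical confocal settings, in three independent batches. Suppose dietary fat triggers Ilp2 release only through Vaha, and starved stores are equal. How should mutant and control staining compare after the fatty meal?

Let's first work out what the stain measures. We see the Ilp2 still inside the insulin-producing cells, so release makes them dimmer. Sixteen hours of starvation suppresses secretion and lets stores accumulate, and we are told that both genotypes start equal.

Now we feed the fatty meal. In controls, fat acts through Vaha and the cells discharge part of their store. In mutants, that signal is missing, so the cells keep the portion that fat would have released.

Could the rest of the meal hide this difference? The food also contains sugar and protein, which can prompt release without Vaha, so we shouldn't expect mutants to stay at the starved level. To erase the contrast, though, those nutrients would have to nearly empty the cells in both genotypes. An hour's feeding generally leaves substantial Ilp2 behind, and our regular-food groups show how much release occurs without the added fat.

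Could new synthesis refill the control cells? It would have to replace the extra released peptide almost completely within the hour. The store has built up over many hours, so refilling is more likely to soften the difference than to remove it.

So after the coconut-oil meal, we expect mutant insulin-producing cells to stain more brightly for tagged Ilp2 than control cells, reflecting retention and reduced secretion. Controls should be dimmer on fatty food than on regular food, while mutants should look much the same on both diets, given similar intake. That difference in the response to diet is the comparison that ties Vaha to fat-stimulated release.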